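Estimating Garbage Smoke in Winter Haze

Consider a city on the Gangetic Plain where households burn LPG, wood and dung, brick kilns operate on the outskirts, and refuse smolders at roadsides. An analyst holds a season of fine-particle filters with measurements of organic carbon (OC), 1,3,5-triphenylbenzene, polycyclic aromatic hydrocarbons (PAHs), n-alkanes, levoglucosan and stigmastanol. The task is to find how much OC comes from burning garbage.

Most analysts would first run a chemical mass balance with only the large sources, trusting triphenylbenzene to fix the garbage term. However, that term also responds to shared species, especially benzo[ghi]perylene and the C30 and C32 alkanes.

A source inheriting a PAH from omitted LPG needs extra OC of about S_gas × F_gas/F_source, where S is source OC and F is the PAH-to-OC ratio. Because F_gas can be very large, dropping 1–2% of OC can enlarge garbage by something like half. Unapportioned OC falls, while the diagnostics give little warning.

1. Put LPG in the base model, using natural gas as a surrogate if needed. It requires no unique tracer.
2. Fit triphenylbenzene with the PAHs, odd and even alkanes, and other markers.
3. Check whether kilns can be separated from biomass, and disclose any exclusion.
4. Refit without gas, watching for overpredicted triphenylbenzene.
5. Exchange garbage and biomass profiles singly, then report the base value and range.

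The effect's size rests on sparse evidence, so measure it locally instead of applying a correction.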